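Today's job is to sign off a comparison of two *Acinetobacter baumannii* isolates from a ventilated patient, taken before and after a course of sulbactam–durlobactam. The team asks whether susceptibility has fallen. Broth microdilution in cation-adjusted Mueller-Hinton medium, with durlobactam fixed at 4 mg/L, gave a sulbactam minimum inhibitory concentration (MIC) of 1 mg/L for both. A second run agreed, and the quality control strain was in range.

Durlobactam makes me pause, because an unchanged broth MIC can conceal resistance in *Mycobacterium abscessus*. There, PonA1 loss can produce a rise of more than sixteenfold that shows on agar alone. These isolates are *A. baumannii*, however, in which durlobactam mainly protects sulbactam from β-lactamases, and broth microdilution is the validated reference method for the combination. The mycobacterial finding gives me no reason to add agar testing. The controls passed and the ratio of later to earlier MIC is one, so I will report both isolates as susceptible, with no detected change.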